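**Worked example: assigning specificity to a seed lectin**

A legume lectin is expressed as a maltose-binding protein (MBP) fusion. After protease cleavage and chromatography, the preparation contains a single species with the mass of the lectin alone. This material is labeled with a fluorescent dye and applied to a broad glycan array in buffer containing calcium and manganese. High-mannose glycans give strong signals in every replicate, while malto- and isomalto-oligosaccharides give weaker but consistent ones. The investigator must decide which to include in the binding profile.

Both groups belong in the profile. The first step in reading an array is to establish which molecule carries the label. When an intact MBP fusion is applied, signals on starch fragments may come from the tag, and some can survive 10 mM maltose. That circumstance warrants the stronger competitor maltotriose during incubation and washing.

Here, the tag was cleaved and separated before labeling. The only fluorescent protein reaching the slide is the lectin, so its history as a fusion has no bearing on the result, and the standard buffer was appropriate.

The analysis therefore proceeds normally. Subtract local background, average the replicate spots, and compare each glycan with the buffer-only print controls. Rank the positives at a protein concentration that does not saturate the strongest spots, and check that the order holds on dilution. The lectin can then be described as preferring high-mannose glycans, with weaker recognition of α-glucosides. This combination is familiar among legume lectins, including concanavalin A. Inhibition with methyl α-mannoside provides a conventional check that both sets of signals depend on the sugar-binding site.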